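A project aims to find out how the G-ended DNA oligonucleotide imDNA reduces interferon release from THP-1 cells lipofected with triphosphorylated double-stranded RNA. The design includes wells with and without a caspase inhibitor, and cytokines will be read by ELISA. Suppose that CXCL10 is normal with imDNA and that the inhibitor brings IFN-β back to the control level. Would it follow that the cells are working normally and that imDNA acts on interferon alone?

The usual reasoning takes normal secretion as proof of normal cells, but secretion reflects a product of factors that can offset each other. Roughly, for any one protein,

Output ratio = mRNA ratio × translation-per-message ratio,

where ratios are relative to control and cell number and release are held equal.

First, the last term differs between transcripts. With imDNA, global translation and viability fall and interferon synthesis is suppressed, while CXCL10 mRNA stays on polysomes through an unexplained escape. CXCL10 output therefore cannot estimate translation in general.

Second, an output ratio of 1 does not require either term to equal 1. Arithmetically, five times the message offsets one fifth of the translation. Caspase inhibition can indeed restore IFN-β with much more mRNA while translation and viability stay impaired.

So measure each quantity, with and without inhibitor. Use RT-qPCR for IFNB1, MTT at 20 hours, and a 10-minute pulse of 1 µg/ml puromycin at 6 hours, immunoblotted against total protein. Include untreated, RNA plus T-ended, and cycloheximide controls. Conclude that the cells have recovered only if incorporation and viability recover too.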